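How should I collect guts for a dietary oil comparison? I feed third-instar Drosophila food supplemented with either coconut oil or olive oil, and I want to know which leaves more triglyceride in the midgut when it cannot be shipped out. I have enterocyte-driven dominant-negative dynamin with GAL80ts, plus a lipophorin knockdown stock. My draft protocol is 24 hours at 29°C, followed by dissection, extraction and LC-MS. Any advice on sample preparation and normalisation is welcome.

The detail that stands out is 24 hours of dynamin inhibition. This block makes droplets accumulate within 3 hours and fill most of the posterior midgut by 6, but they are strongly reduced after a day. Both oils could then appear to cause no retention, or even a loss. Export seems to fail first, and uptake may fail later, although that explanation is untested.

I would proceed this way.

1. On each oil, stain guts with Nile red at 0, 3, 6, 9, 12 and 24 hours after moving from 18°C to about 29°C. Include driver-only larvae shifted in parallel. The timings above are qualitative and come from second instars, so your older larvae and richer foods may differ.
2. Find the earliest time at which loading looks like your lipophorin knockdown, ideally one that suits both diets. If you cannot run the pilot, take 6 hours.
3. Keep the experimental larvae at 18°C until nearly the stage you want, then transfer them to prewarmed food. Offset the transfers so that every pool is dissected after the same interval.
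4. Measure total triglyceride in spare guts to decide how much internal standard to add. Expect more than in controls, but do not estimate the fold change from pictures. Express the LC-MS values relative to polar lipid, and compare each diet with its own control.
5. Stain siblings on the collection day. If you have antibodies, look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged. Should droplets be scarce, look earlier before extending induction or deciding it failed.

Your lipophorin knockdown needs no such narrow window, since its retention persists, as it does after depleting lipid transfer particle or microsomal triglyceride transfer protein. Given the difference in duration, compare it with the dynamin samples by species proportions as well as totals.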